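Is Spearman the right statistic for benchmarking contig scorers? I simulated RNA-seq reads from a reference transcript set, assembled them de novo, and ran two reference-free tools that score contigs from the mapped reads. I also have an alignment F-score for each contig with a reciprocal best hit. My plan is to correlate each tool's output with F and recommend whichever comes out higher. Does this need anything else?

Spearman is fine, with average ranks for ties, but run it on two sets of rows.

When a tool assigns multimapping reads probabilistically, a contig nested in a longer one may receive none. It gets a bottom score for being redundant, even with an excellent F. A heap of these can hurt one tool much more than the other, so your winner might lose once they are removed.

Look for that heap in plots of score against F, and define a cutoff for each tool. Check that its high-F members really are nested and almost without reads, since bad assemblies also score low.

Then make a table with one line for all matched contigs and another for those neither tool flagged. Each line gets the contig count, both correlations, and their difference with a paired bootstrap interval. Give the cutoffs and flagged totals underneath.

Publish both lines, because the second is selected on the very scores you are testing. If they disagree, say that the ranking depends on bottom-scored contigs. If the heap is tiny, expect little change.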